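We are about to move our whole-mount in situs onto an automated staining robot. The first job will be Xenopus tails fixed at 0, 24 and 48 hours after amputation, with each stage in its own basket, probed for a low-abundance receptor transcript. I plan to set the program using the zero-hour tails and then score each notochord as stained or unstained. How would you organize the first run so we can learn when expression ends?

Cut the healed tip off half your 24-hour tails after fixation, and load the halves separately. Qualitative evidence shows that conditions suited to fresh cuts can miss scarce transcripts in healed notochords, and a robot will simply repeat those conditions. Give each half antisense and sense probes, keeping zero-hour tails as the run control. Discount staining that sense reproduces. If both halves stain specifically, keep the program. If both stay faint, try longer development before considering a real decline. If only recut tails stain specifically, recut all later samples or lengthen digestion, setting the time on healed tails.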